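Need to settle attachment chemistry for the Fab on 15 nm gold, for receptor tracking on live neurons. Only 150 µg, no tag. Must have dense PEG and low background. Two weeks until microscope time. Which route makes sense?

I'd use a mixed PEG-thiol layer and copper-free click chemistry. It needs no tag, and the reactive groups survive overnight coupling, which suits scarce protein.

Incubate the gold overnight with roughly 10,000 PEG-thiols per particle, using 95 to 99% methoxy PEG (2 kDa) and the remainder azide PEG (3 to 5 kDa). Wash three times at about 17,000 g for 30 minutes and check that it stays red in PBS.

Label 30 µg of Fab in amine-free, azide-free buffer, near 1 mg/mL, with a fivefold excess of DBCO-PEG4-NHS for an hour, then desalt. Try two, five and ten Fabs per particle overnight, with gold at 20 to 50 nM. One microgram is about 20 pmol, so this goes far. Wash thoroughly, since free Fab competes for receptors.

Test on spare neurons in week one against Fab-free particles and a receptor-blocked control. Choose the lowest ratio giving specific tracks, because multivalent particles crosslink receptors and slow diffusion.

If your fragment is actually Fab′ with a hinge thiol, maleimide PEG gives better orientation. Order carboxyl PEG-thiol now too, so EDC/sulfo-NHS coupling is available if the click reagents are delayed. I'd avoid the shortcut of adsorbing Fab and then backfilling, since excess PEG-thiol overnight can strip adsorbed antibody. That doesn't always happen, so if you try it, check binding after the final wash.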